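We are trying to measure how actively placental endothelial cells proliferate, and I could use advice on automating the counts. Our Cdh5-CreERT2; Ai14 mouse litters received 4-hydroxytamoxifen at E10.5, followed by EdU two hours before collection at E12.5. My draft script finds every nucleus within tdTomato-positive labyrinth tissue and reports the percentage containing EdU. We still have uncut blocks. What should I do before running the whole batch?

Change how the script chooses nuclei, because its denominator currently mixes several lineages. Induction at E10.5 turns on tdTomato in sinusoidal trophoblast giant cells and syncytiotrophoblast I around maternal blood, as well as in fetal endothelium and roughly seven in ten blood progenitors. Nondividing syncytial nuclei can lower your index, while giant cells can incorporate EdU without dividing.

Begin with confocal images of tdTomato, MCT1, and MCT4. You should see red in MCT1-positive layer I and none in MCT4-positive layer II, which is why checking MCT4 alone would hide the problem. This pattern has had little independent checking, so inspect several placentas.

On adjacent sections, combine EdU and a nuclear stain with Endomucin or CD34. Select nuclei belonging to flat, marker-positive cells lining fetal vessels, regardless of tdTomato. Exclude round luminal cells and clusters, using nuclear RUNX with c-Kit to identify progenitors where necessary.

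Your index is EdU-positive endothelial nuclei divided by all endothelial nuclei. Compare the script with hand counts in a few fields before releasing the batch.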